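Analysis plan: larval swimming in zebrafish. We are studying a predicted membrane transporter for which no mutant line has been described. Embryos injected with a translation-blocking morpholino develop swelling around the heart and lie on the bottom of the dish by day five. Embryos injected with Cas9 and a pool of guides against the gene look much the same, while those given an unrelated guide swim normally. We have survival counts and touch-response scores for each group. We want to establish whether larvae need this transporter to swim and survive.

Our conclusion will rest on inherited null alleles. Swelling and immobility are common responses to many kinds of injury, so a morpholino and a guide pool can each cause them for unrelated reasons. The unrelated guide says nothing about where our own guides cut. How often such agreement misleads is uncertain, so we will check this gene directly.

1. We will titrate the morpholino alongside morpholinos against dispensable genes. Defects confined to the highest dose, or shared across targets, will be treated as suspect.

2. We will raise founders, outcross them, and sequence two independent frameshifting deletions that remove essential coding sequence. We will also check whether the cuts could disturb an overlapping gene.

3. As the decisive test, we will cross carriers of the two alleles and score uninjected offspring at the original age and temperature, before genotyping. Dead and motionless larvae will be collected too. Null counts will be compared with the expected quarter and with control crosses. If nulls are normal, we will also examine offspring of null mothers to exclude a maternal supply.

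4. If nulls share the defect, we will report a requirement and attempt rescue.

5. If nulls are healthy, we will inject each reagent into both null and wild-type embryos. Genetic compensation predicts that nulls will be protected. Sickness in fish with no functional target indicates an artifact of that reagent. Protection from guides will be ambiguous if the deletion has removed their cutting sites.

For each reagent, let a and b be healthy and affected nulls, and c and d be healthy and affected wild types. We will report OR = ad/bc, with 95% limits of exp[ln(OR) ± 1.96√(1/a + 1/b + 1/c + 1/d)]. An interval wholly above one supports protection, and a wide interval spanning one settles little.

Meanwhile, our reports will say that the injections impaired swimming and that a requirement is unconfirmed.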